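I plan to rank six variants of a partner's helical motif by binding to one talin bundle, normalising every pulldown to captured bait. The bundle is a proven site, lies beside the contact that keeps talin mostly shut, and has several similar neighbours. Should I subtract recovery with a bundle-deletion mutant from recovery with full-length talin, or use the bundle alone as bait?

Most people would worry about baits of different sizes being captured unequally, but your normalisation covers that.

The real concern is that subtraction assumes everything else stays the same when a piece is removed. Where parts hold one another in check, removal also changes the remainder. Geneticists meet this when mutating a DNA site silences a gene only because it frees a repressor, so that the site is wrongly credited with activating.

Your difference would likewise combine two things, the bundle's own binding and any binding released elsewhere. If any is released, the difference would understate the bundle's contribution and could go negative. If other bundles prefer different variants, your ranking could change as well.

Use the bundle alone. Deleting a proven talin site can give more recovery than wild-type, possibly because the intact protein hides sites that outweigh the lost one. A short fragment escapes that masking. Leave out the dimerisation domain, which might recruit endogenous talin, and include a non-binding bundle and a tag-only control. Compare the six variants below saturation in at least three experiments.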